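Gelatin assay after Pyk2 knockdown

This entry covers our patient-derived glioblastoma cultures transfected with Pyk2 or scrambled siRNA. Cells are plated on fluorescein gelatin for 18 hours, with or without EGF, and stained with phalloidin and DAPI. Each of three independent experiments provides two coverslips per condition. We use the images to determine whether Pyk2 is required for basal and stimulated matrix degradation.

1. Survey raw gelatin with phalloidin for every culture and condition. Pyk2-depleted cells can pull, fold and tear coatings that withstand scrambled controls, and counting those gaps can erase or invert the knockdown effect.
2. Sort gaps on coded images to avoid bias. Sharp borders with bright, puckered gelatin indicate tearing, whereas plain dark dots near actin puncta indicate digestion.
3. Mark off tears and folds before estimating background or thresholding, because they corrupt both. Do not filter by size alone, as digested dots coalesce.
4. Use a single threshold that separates intact from clearly digested gelatin. Divide each coverslip's degraded area by nuclei from the same scorable regions, so numerator and denominator match.
5. Score the percentage of cells with puncta over degradation, since it can behave differently from area.
6. Log torn area and the proportion of cells omitted, and analyze with and without omission, which may remove the strongest phenotypes. Label conditions unquantifiable if sorting fails.
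7. Verify uncertain gaps with the metalloprotease inhibitor GM6001, because the sorting rules remain untested. Expect tears to survive it and digestion to dwindle.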